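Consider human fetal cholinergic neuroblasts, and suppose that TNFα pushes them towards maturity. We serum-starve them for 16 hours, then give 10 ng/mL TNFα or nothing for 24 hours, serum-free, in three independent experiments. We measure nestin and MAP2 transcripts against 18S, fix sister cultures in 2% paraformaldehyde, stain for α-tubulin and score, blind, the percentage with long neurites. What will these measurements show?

If TNFα pushes these cells towards maturity, we expect nestin, a progenitor marker, to fall relative to untreated cultures, and MAP2, a neuronal marker, to rise. In the sister cultures, a larger percentage of cells should carry long, α-tubulin-positive neurites.

We might wonder whether TNFα could produce the same picture by killing serum-starved cells. If the least mature cells died preferentially, the survivors would look more mature without any of them having changed. That would take a great deal of selective death, however. As a rough illustration, raising the share of cells with long neurites from 15% to 30% by loss alone would require half the culture to disappear while every neurite-bearing cell was spared.

Our conditions give little reason to expect that. A day at 10 ng/mL is an ordinary signalling exposure, and in most cells TNFα activates NF-κB survival genes, so extensive killing usually requires a sensitiser, such as a block on protein synthesis. Both groups spend the same 40 hours without serum, so the stress of starvation itself is shared. General toxicity would also tend to make neurites retract or fragment, working against the increase we expect. Normalising to 18S accounts for differences in the amount of RNA recovered, and a small loss of cells would barely move either readout.

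The straightforward expectation therefore holds. We should see lower nestin mRNA, higher MAP2 mRNA and a higher percentage of cells with long neurites in the treated cultures. After only 24 hours the shift is likely to be partial, with its size varying among the three experiments, and we would read it as an early step towards neuronal maturity.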